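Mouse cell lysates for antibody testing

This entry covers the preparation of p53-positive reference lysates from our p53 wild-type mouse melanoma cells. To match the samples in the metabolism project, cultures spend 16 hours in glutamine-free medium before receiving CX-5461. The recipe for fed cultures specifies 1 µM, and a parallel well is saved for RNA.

1. Pilot vehicle, 1, 3 and 10 µM for 8 hours in glutamine-free medium, because the fed-culture dose may not even deplete pre-rRNA there.

2. Measure pre-rRNA and p53 against glutamine-free vehicle. Two unchanged readouts suggest underdosing, whereas falling pre-rRNA with unchanged p53 points downstream. Do not blame translation by default, as uL5/uL18 synthesis can continue without glutamine.

3. Prepare lysates at the lowest concentration that shifts both. Around 10 µM may work, but that figure comes from colorectal cultures, so let your pilot decide.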